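Read hastily, a poor yield in the standard T7 enzyme's alkaline buffer means a poor RNA polymerase. But I learn that some of its relatives work best in mild acid, so the screen discards useful enzymes for disliking another's buffer.

Likewise, adding glutathione speeds some fungal transferases' cleavage of a test ester but silences others, probably by competing for an overlapping site. Screening only with it misses working enzymes. In both cases, uniform conditions handicap some entrants.

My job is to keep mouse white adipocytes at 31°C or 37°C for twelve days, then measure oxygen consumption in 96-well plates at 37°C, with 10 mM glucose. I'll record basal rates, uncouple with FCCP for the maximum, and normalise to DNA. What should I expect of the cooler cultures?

I too have differently prepared entrants and one setting, which may sell one of them short. My buffer is the assay temperature, and my unusual enzymes are the cool-adapted cells. The match is loose, though, since these cells aren't silenced. Warming appears to drive them close to their maximum, whose limit is unexplained.

I expect roughly 2.5-fold higher basal respiration at either temperature. Their higher FCCP maximum, evident at 31°C, can vanish at 37°C, so a tie wouldn't show unchanged capacity or lost reserve. I'll run both groups at both temperatures, equilibrate for 90 minutes without CO2, subtract the rotenone/antimycin-resistant rate, and compare within each temperature.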